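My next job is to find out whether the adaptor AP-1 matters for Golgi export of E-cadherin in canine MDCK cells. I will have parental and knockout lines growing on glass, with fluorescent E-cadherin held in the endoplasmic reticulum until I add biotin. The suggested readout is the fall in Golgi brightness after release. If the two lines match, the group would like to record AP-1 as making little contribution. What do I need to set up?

I need to know what matching curves would be worth. In human HeLa cells, AP-1 knockout hardly changes how quickly GPI-anchored cargo leaves the Golgi. With microtubules removed, however, exit takes 1.5 to 2 times as long as in controls. I have a different species and cargo, so I cannot borrow those numbers. If the same thing happens here, though, ordinary movies would lead us to dismiss a factor that matters.

The essential addition is therefore nocodazole, which takes microtubules apart. I will prepare each line with and without 10 µM, adding it four hours before biotin and keeping it in the imaging medium.

At release, every dish gets 100 µg/mL cycloheximide so that newly made protein does not refill the Golgi. I will image for two hours with GalT as a Golgi marker, outlining all the stacks because the drug disperses them.

For each cell, I will measure the half-time of decline from peak brightness, or the fraction retained if there is no decline. I will time arrival separately, since a slow supply could pass for slow exit. Then I will compare knockout with parental cells within each treatment and inspect the intact cells for excess tubules.

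If the defect does not grow and carriers look normal, I will use the intact-cell answer. If it grows or tubules are excessive, I will report both conditions and examine sorting. My first attempt would be to co-release a GPI-anchored cargo with the cation-dependent mannose 6-phosphate receptor and compare shared tubules in intact cells of both lines. A larger defect would show a role in export without microtubules, but would not give AP-1's share of everyday traffic.

My benchmate asks, "Can you count on this working in dog cells?"

No, I can't. The treated parental cells will tell me whether it is usable, since they should slow only modestly. If they stop exporting, that arm is uninformative. I will run those controls first and proceed with all four groups if they keep exporting.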